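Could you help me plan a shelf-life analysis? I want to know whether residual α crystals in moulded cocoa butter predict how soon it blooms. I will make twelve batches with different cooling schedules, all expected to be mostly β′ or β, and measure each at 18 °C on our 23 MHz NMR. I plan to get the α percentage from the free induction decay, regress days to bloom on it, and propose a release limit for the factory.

Your limit depends on how you extract α. In β/β′-rich cocoa butter, the usual Gaussian, fixed sinc and liquid fit calls roughly a fifth of the signal α that diffraction does not show. You could end up rejecting α-free batches.

Record about 100 µs of decay, then CPMG echoes covering the liquid. Fit everything together, freeing only non-negative amplitudes:

- For α, use exp[−½(t/T)²] with 20 linearly spaced T values from 11 to 13 µs.
- For β/β′, use exp[−½(Bt)²]·sin(At)/(At) with 40 linearly spaced A values from 0.145 to 0.190 µs⁻¹. Optimise B from about 0.06 µs⁻¹, then fix it.
- Add three sets of exp(−t/T), each with 100 logarithmically spaced T values: 17–45 µs for further β/β′, 50 µs–2 ms for semisolid and 2 ms–1.2 s for liquid.

Divide the summed α amplitudes by the total. This removes most of the excess, though the evidence covers one butter on one instrument. The fractions are semi-quantitative, so regress on them to find broad trends, and set the limit only after diffraction confirms the batches on either side.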